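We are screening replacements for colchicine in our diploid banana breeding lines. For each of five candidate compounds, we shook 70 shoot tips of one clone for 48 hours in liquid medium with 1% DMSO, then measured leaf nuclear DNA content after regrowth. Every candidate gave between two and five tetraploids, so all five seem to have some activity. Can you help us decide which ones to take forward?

First find out whether any is active. Shaking tissue with solvent can produce tetraploids and mixoploids without an antimitotic, which could account for all five low yields. The evidence is limited, so check directly in your banana clone.

Rerun the screen with a sixth group of 70 tips given only 1% DMSO, with identical shaking and subcultures. Measure DNA content in one shoot per survivor in every group, since counting surviving controls reveals nothing about doubling. Subtract the sixth group's tetraploid yield from each candidate's, calculate confidence intervals, and advance those clearly above it.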